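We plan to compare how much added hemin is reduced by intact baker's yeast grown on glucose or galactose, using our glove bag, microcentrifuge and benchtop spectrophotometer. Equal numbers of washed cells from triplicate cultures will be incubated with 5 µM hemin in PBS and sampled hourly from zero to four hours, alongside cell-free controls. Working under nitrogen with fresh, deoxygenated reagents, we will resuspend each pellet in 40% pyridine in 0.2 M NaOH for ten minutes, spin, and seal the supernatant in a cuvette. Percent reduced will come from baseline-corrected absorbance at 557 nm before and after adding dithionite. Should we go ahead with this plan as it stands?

The measurement requires the heme to keep its oxidation state between sampling and reading. Signal is adequate in principle: a 1 mL sample contains 5 nmol of hemin, which would give an absorbance near 0.17 if fully recovered and reduced in 1 mL. Partial binding to the pellet lowers this, but a smaller extraction volume compensates. Reoxidation by air is reasonably covered by nitrogen, deoxygenated reagents and sealed cuvettes.

The pellet also contributes material of its own. Assuming 10⁸ cells per sample, the cell volume is roughly 5 µL. Endogenous heme at some tens of micromolar amounts to a few tenths of a nanomole, a modest background that the zero-hour samples largely capture. Glutathione at several millimolar, however, amounts to tens of nanomoles, before counting protein thiols and other reductants. That exceeds all the added hemin severalfold, and the bound fraction by more.

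Alkaline pyridine breaks down the membranes separating these pools. It also converts thiols to reactive thiolates and turns hemin into a readily reduced pyridine complex. Ten minutes is plausibly ample for reaction, and without oxygen the product persists. Heme that stayed ferric throughout the incubation could therefore be read as largely reduced.

Cell-free controls lack these reductants and would miss the effect. Subtracting time zero is also insufficient, since hemin binding and reductant content can both change over four hours. Glucose and galactose cultures may differ in either, producing a reproducible difference without any reduction by intact cells.

The plan should not go ahead as it stands, because reduction during extraction could account for the entire signal. Its actual rate is uncertain, so the next step is to extract hemin-free pellets from both sugars with reagent spiked with ferric hemin, alongside unspiked pellets. Appreciable reduction of the spike would rule out this extraction for the time course.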